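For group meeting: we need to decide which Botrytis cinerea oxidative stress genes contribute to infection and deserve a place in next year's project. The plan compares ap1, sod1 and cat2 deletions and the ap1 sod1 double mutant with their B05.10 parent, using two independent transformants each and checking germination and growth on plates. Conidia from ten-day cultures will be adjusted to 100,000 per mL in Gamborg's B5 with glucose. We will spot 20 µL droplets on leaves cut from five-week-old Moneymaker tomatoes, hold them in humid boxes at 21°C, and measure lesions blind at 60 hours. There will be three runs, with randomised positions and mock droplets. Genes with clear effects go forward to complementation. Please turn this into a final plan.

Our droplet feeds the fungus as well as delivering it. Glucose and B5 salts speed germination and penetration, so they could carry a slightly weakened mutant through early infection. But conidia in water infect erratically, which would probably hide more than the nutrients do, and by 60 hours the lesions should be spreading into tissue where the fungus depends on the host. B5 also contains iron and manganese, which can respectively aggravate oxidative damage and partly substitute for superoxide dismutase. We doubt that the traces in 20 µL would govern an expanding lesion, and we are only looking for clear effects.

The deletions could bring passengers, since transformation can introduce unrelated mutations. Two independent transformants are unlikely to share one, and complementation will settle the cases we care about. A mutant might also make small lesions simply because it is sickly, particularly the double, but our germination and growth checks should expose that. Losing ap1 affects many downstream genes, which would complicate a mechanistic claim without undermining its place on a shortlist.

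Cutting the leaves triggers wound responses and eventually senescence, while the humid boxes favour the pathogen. Both could compress differences between strains, so what in our design would tell us that this had happened? Mock droplets contain no fungus, and replication would only repeat the same insensitive comparison. Since a negative result removes a gene from next year's work, we need a second setting in which it could prove its worth.

Only experiments with these mutants can show how much that matters, and the evidence so far is sparse. Strains lacking oxidative stress genes, even ap1 and sod1 together, may infect detached tomato nearly normally while doing poorly on other plants. The reason is not established, and the pattern may not hold for every cultivar, so a side-by-side test is the way to find out.

We should add attached bean, Nicotiana benthamiana and Arabidopsis leaves to each of the three runs, scoring how often lesions form as well as their size. We will present effects relative to the parent for each host, and complement any gene whose two transformants show a consistent defect on any of them that poor growth cannot explain.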